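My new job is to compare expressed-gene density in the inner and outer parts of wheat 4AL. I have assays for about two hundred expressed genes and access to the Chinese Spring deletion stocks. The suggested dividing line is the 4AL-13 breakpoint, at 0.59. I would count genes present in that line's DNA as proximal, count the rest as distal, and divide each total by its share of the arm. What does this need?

The counts depend on presence meaning proximal, and in 4AL-13 that fails for some genes, because it retains sequence from near the tip. Each such gene would be subtracted from my distal count and added to my proximal count. Rerunning the assays would faithfully repeat that bias.

So I need the whole series scored together, with euploid, nulli-4A and arm-specific controls. I'll let the gene patterns order the breakpoints, since the published figures put several distal ones out of sequence. A gene counts as proximal only if 4AL-13 and all the lines broken beyond it have it.

If genes appear in 4AL-13 but drop out of less deleted lines, and no reordering fixes that, they get their own bin, placed from the other lines. The panel won't fully locate that piece, so I'll compare it with a genetic map. I'll also recheck proximal calls matching 7AS and 7DS, given the 7BS segment on distal 4AL. I'll settle the bins first and calculate densities from those totals.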